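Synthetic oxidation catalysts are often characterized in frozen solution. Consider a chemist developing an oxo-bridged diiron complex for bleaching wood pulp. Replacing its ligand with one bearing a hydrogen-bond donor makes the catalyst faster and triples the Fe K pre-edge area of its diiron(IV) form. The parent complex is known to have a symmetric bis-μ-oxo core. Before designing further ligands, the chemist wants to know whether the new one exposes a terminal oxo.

A pre-edge gains strength as short, covalent bonds become unevenly distributed around iron, allowing 3d–4p mixing. A new ligand might achieve this by opening the core or merely by skewing its bridges. Skewing can multiply the calculated area by about four, so a tripling favors neither explanation. This estimate comes from limited enzyme modeling, and both it and the distances below need recalculating for synthetic ligands and their spin states.

Begin by optimizing symmetric closed, skewed closed, and open versions of the complete catalyst, exploring terminal protonation and hydrogen bonds. Then make the two measurements for which computed areas cannot substitute.

Use EXAFS to obtain the metal separation, taking 2.8–3.0 Å as a guide for closed cores and 3.2 Å or longer for open ones. Use Mössbauer spectroscopy to test equivalence, simulating each candidate with its two predicted isomer shifts and the measured quadrupole splitting. Strong skewing should separate the shifts, so one sharp doublet tells against it. Two doublets can come from either topology.

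Base further design on a terminal oxo only if an open model alone fits distance, doublets, and pre-edge together.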